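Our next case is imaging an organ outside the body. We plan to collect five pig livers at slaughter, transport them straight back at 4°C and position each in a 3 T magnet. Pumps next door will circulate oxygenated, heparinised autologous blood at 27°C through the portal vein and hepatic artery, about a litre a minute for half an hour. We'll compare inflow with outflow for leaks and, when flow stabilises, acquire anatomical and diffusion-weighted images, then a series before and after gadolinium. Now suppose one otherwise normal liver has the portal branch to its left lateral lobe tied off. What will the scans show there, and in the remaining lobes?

We start with the liver's two blood supplies. The portal vein normally provides roughly three quarters of the inflow and the hepatic artery the rest. Tying one portal branch therefore removes most of that lobe's flow while leaving an arterial route for oxygen and gadolinium.

Could rewarming and reperfusion damage the organ enough to confuse the picture? They would have to produce a perfusion defect on the scale of a lobe. After a short cold journey, half an hour of oxygenated blood at 27°C, where metabolic demand is roughly half normal, is unlikely to do that. Any mild injury would also be shared by the other lobes and the four unligated livers, with no reason to follow one portal territory.

We should expect little change on the anatomical images, since atrophy and compensatory growth take days to weeks. The apparent diffusion coefficient may be somewhat lower in the tied lobe, particularly if we include low b-values, which are sensitive to blood flow. Inflow and outflow should still match, because a ligature creates no leak.

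The clear difference will come with gadolinium. The remaining lobes will show filled portal branches and prompt, fairly even enhancement. The left lateral portal branch will stop at the tie, and its lobe will stand out as a sharply bounded darker territory that enhances more weakly and fills in gradually through its artery.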